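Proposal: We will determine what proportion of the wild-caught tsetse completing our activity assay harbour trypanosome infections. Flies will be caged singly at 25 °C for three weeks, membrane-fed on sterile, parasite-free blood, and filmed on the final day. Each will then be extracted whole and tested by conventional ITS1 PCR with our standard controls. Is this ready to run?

Review: An extract of an entire animal includes its gut contents, so material in transit can be scored as infection. For tsetse killed at the trap, I would ask for head plus proboscis, because ingested trypanosome DNA reportedly fades from heads in 24 hours but takes up to eight days to leave abdomens.

The overcount depends on an infected meal within that window. Your flies will have had only clean blood for three weeks, long enough to digest their last wild meal several times over. A positive therefore indicates parasites that have persisted, and including the abdomen captures real midgut infections. Proceed with whole flies as written.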